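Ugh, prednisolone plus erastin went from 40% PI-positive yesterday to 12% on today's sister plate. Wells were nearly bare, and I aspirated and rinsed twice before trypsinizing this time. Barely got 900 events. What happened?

You most likely rinsed away the dead cells. They detach, so the 12% describes the few still attached. Nearly bare wells suggest killing may actually have been extensive, and I wouldn't use today's number.

Next time, pool the medium, rinse and trypsinized cells from each well. Spin at 300 to 400 g for five minutes, resuspend in PI without further washing, and aim for 10,000 events with a scatter gate that includes shrunken cells.

Check today's vehicle wells too. If they were also sparse, suspect low seeding or harsh rinsing, and recount and pipette gently down the wall. A photo before harvesting will distinguish those next time. If pooling still yields few events, harvest earlier or image PI directly in the wells, since long-dead cells fragment.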